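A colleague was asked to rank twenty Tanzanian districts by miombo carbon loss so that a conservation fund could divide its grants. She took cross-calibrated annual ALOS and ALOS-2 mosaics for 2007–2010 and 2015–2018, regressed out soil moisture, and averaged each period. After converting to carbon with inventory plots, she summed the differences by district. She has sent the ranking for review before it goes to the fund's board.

The ranking should wait, because it may partly reflect which satellite path covers each district. Paths are acquired on different dates, and a wet early pass creates apparent loss. Her regression may leave such offsets, probably partly because the provider's own adjustments have weakened their relation to moisture. Averaging only dilutes them, and district totals cannot cancel an error shared across a path. A 0.5 dB offset over eight years resembles 1.5% annual change, while the real net trend may be a few tenths of a percent.

The essential revision is to identify anomalous acquisitions from the change itself and give them less weight.

She should aggregate linear power to one hectare and calculate 100 × (late − early) / (early × years elapsed) for each of the sixteen early–late pairs. Next she needs a window covering at least three or four paths, initially 240 km across track by 90 km along, so real clearing scarcely influences its statistics. Splitting each map by days between acquisitions then isolates the path combinations.

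Every segment gets three statistics: the first quartile of change, the third quartile, and the fraction of pixels above 10 Mg C/ha whose change exceeds the median across all pairs. Any value outside the 10th–90th percentile range for all segments and pairs in that window earns a flag. She should repeat this, shifting by one-third of the window's width or height, and remove an area from a pair when over half its windows flag it.

Full-resolution composites follow, with each year's backscatter and date weighted by its remaining pairs. She can then convert to carbon, subtract, divide by each pixel's interval and total by district. For uncertainty, she should model weighted standard error against backscatter at stable sites and propagate it with calibration error.

Before release, path edges should have faded, stable sites should be quiet, and known clearings should persist. Widely striped years may need dropping. The advantage over moisture correction is unquantified, so she should compare both maps and see whether ranks hold under other windows and percentiles. The board should also hear that period-wide bias, brief disturbances and change in dense forest can go undetected.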